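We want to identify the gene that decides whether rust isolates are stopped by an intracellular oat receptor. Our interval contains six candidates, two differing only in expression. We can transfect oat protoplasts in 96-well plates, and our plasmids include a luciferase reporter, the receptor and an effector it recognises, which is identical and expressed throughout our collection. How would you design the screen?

Be wary of judging each gene by itself, because some factors matter only while another is acting. Cultured neurons, for example, can tolerate low glucose alone, yet fare worse at that level when a glycolysis inhibitor is present, possibly because fuel use falls below a minimum.

Your second factor is the shared effector. Colonising isolates make it and escape anyway, so a candidate might counteract it, and would be wrongly cleared in its absence. For your rust this is only a suspicion, so test both explanations.

The interval may encode a suppressor, with the invariant trigger invisible to mapping. Keep all six genes, clone them from both isolate classes without signal peptides, and test each with receptor alone and with receptor plus a constant effector dose. Include candidate-free and receptor-free controls. Death caused only by a blocked isolate's allele indicates recognition, whereas rescue only by a colonising allele indicates suppression. For the two expression variants, ask whether any rescuing gene is expressed more in colonisers.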